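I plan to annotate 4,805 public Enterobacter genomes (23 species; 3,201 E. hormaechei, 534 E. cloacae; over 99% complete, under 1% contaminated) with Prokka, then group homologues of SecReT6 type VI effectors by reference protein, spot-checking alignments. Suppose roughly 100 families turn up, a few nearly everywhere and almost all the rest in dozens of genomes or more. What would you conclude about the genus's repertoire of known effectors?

I'd conclude that the genus has roughly 100 families of known effectors, with a small core and a large, variably carried accessory set. Could more genomes add many families? If sampling were falling short, I'd expect a long tail of families seen only once or twice, yet almost all of yours occur dozens of times. A family carried by just 0.1% of comparable strains would appear about five times, with roughly a 99% chance of being sampled. Two thirds of the genomes are E. hormaechei, so something confined to a rarely sequenced species could escape, but about 1,600 come from other species. Your catalogue of SecReT6 homologues is probably close to complete.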